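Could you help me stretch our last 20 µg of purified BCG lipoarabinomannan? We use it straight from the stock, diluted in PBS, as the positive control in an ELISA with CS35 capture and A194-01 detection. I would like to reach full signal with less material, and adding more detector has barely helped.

Deacylate some of it, and expect saturation at roughly an eighth to a tenth of the concentration. Succinate and other esters probably hide many arabinan ends, which extra detector cannot uncover. Add an equal volume of 0.5 N NaOH, try two hours at 37 °C, then neutralize and desalt. Confirm the shift against mock-treated antigen at equal recovered carbohydrate. Make that comparison in your sandwich, because base also removes the fatty acids that help the antigen stick to plastic. With antibody capture, losing them carries no net penalty.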